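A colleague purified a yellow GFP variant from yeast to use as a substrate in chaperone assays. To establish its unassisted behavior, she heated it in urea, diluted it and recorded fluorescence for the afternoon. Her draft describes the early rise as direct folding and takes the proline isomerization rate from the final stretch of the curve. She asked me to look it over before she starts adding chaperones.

Measure this variant's reoxidation rate before naming that final stretch, I advised. Denature with 5 mM dithionite, dilute into aerated buffer lacking it, and fit one exponential. Then refit the original curve with three free exponentials. If the slowest rate agrees, report it as maturation and calculate folding fractions from the other two amplitudes alone. GFP that was never reduced can owe 10–20% of its recovery to maturation at around 0.02 min⁻¹, roughly eight times slower than its proline phase. Agreement is only circumstantial, so check that oxygen removal suppresses the tail.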